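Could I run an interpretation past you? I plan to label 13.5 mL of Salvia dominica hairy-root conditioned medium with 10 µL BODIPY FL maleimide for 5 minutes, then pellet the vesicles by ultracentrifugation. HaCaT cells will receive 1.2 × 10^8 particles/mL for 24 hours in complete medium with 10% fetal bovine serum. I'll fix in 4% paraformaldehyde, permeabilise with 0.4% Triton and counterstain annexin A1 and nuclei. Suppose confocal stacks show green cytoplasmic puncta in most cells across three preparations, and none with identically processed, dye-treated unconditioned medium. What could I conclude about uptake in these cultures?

Let's trace what could make a green spot. The maleimide attaches covalently to accessible thiols, mostly on proteins, so we are following labelled molecules that came down in the vesicle pellet.

Could free dye do it? BODIPY is hydrophobic and could aggregate or stain cell membranes, but our dye-treated unconditioned medium went through the same steps and gave nothing. That argues strongly against precipitates and carried-over liquid. A real pellet could retain more unreacted dye than the blank does, but hydrolysis and the large excess of serum albumin should consume or bind much of it, and Triton will extract most noncovalently held dye. Enough surviving to produce puncta in most cells is unlikely. Protein-bound label, by contrast, is fixed in place by the paraformaldehyde.

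Could the particles simply be stuck on the surface? HaCaT cells are thin, so a single image might mislead us. Here we have stacks, with annexin A1 and nuclei to locate the cell interior. Some peripheral spots may be ambiguous, but surface binding would hardly explain puncta within the cytoplasm across three preparations.

We should also ask whether everything labelled is a vesicle. Roots release other proteins, and the blank contains none of those. Most soluble protein stays in the supernatant, although aggregates can pellet and contribute signal. They would have to carry nearly all the internalised label to overturn vesicle uptake. That is not excluded, but it is the less likely reading for a vesicle-rich pellet, and density purification would tighten the attribution.

We can conclude that most HaCaT cells internalise labelled material from the root vesicle preparation within 24 hours in serum-containing medium, most likely by taking up vesicles. The puncta probably represent endosomes or lysosomes. They do not tell us that the vesicles remain intact or that their cargo reaches the cytosol.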